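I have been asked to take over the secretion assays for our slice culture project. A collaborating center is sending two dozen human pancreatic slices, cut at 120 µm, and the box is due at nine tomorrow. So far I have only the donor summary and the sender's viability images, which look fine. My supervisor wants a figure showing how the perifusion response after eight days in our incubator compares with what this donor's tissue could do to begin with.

Ordinarily I would unpack, wash and perifuse straight away, but that would catch the tissue while its glucose response is depressed. Slicing has that temporary effect, shipping probably does too, and a morning in buffer is unlikely to undo it. My figure would then credit our culture with preserving more function than it had.

So I will count about 24 hours from delivery before measuring. The slices need oxygen throughout, which means coated dishes with gas-permeable bottoms, each holding three slices at most in 1 mL of medium with protease inhibitors. I will keep them humidified at 30 °C and feed them every 8–12 hours.

Then I can do the 60–90 minute low-glucose preincubation, the 90-minute flush, and the glucose and KCl challenges. I will normalize each fraction to average basal insulin and set the area under that curve beside the same donor's day-eight area.

I should remember that the evidence is slim, especially for shipping. Running a few adjacent slices on arrival would tell me how much difference the wait makes.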